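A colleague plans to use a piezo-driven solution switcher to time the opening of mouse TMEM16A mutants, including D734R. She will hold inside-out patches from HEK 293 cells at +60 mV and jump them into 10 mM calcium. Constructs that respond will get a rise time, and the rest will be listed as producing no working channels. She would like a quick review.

A patch full of working D734R channels gives no current in 10 mM calcium, so her list would misclassify this mutant. Millimolar cadmium opens it robustly, despite being about a thousandfold weaker than calcium on wildtype. She should add a perfusion line containing 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2, with no chelator, and direct it at the cytoplasmic face at +60 mV. A reversible current demonstrates working channels, while continued silence leaves the question open. I would approve the plan once every silent construct gets this step.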